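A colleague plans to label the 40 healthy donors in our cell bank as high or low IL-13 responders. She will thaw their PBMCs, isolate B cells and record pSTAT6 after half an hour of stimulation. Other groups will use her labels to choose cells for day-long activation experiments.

These users need a later readout checked too. Occasional donors have strong pSTAT6 yet induce no CD23, though primary-cell evidence is limited, and she would label them high. She should continue the cultures for a day, with and without IL-13, and stain for viability, CD19 and CD23. Induction is the treated CD23-positive percentage minus that of the equally aged untreated culture. She should plot it against pSTAT6 and rerun any mismatches. If the readouts agree, her labels stand. If disagreement recurs in live cells, she should label by CD23 induction.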